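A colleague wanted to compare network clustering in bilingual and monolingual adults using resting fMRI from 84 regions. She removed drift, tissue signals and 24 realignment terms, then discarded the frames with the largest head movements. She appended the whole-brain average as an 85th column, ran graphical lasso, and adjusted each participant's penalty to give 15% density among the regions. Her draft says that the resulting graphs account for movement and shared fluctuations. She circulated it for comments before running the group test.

The 85th column does not support the draft's claim. Although partial correlation conditions on the other series, a global node in graphical lasso gives essentially no protection against motion, whether it averages voxels or regions. Shrinkage of its edges is one possible reason. Censoring and equal densities do not solve the problem either. Motion effects are prominent around 5–25% density and fade only above that.

The essential revision is to move the average into preprocessing. Regress each regional series on it, with an intercept, and estimate the network from the 84 residual series. This should weaken the link between clustering and movement.

Because support comes from limited young adult data, she should verify the benefit. She can sweep densities from 2% to 50%, correlate clustering with mean framewise displacement with and without regression, and bootstrap the difference using the same resampled participants for both. She should also check whether her extra column acquired edges or altered any regional ones.

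The group test should include mean displacement and mean pairwise correlation as covariates. Both versions belong in the report, since global regression can itself distort group contrasts.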